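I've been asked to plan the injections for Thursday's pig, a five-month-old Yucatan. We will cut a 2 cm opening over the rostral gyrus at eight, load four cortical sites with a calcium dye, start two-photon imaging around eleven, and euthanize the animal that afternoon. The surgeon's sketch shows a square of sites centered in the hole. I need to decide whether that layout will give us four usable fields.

Will anything cover these sites before we image them? When a young Yucatan grows for a month or more between surgeries, its skull remodels and lateral cortex can end up under bone. For that schedule I would group the injections toward the midline.

Our pig is imaged three hours after opening, though, and bone cannot remodel appreciably in a morning. An offset would only cost us working room. I'll approve the centered square, with the usual checks that each needle misses the vessels and the objective clears the rim.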